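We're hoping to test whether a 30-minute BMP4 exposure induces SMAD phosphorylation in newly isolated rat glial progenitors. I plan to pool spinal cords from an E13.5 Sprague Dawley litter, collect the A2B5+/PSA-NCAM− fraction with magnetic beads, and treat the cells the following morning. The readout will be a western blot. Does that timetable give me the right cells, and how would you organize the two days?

Yes, it does. A blot averages over every cell in the dish, so what matters is whether your markers pick out glial progenitors in the tissue you are using.

They fail to do so in embryonic rat dorsal telencephalon. A subset of neurons there is A2B5-positive, and the sorted fraction is mainly βIII-tubulin+. People working with that region need to follow the sort with seven days and two passages in bFGF on fibronectin/laminin. You are starting from spinal cord, where the same markers do identify glial progenitors, so the standard preparation suits your experiment.

On the first day, dissociate the cords, remove the PSA-NCAM+ cells, and positively select for A2B5. Divide the cells equally between treatment and vehicle wells in your usual progenitor medium, and let them settle overnight.

The next morning, add BMP4 or vehicle for 30 minutes, lyse the cells, and compare phosphorylated SMAD with total SMAD on the blot as you planned.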